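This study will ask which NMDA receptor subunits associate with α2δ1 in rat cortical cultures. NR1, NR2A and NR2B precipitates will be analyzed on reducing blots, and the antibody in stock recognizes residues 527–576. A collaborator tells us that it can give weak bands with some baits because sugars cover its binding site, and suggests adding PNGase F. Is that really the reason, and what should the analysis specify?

**Rationale.** Masking by sugars is only a possible explanation. The antibody largely misses NR1- and NR2B-bound α2δ1 in mouse periaqueductal gray, but it might simply be less sensitive, with only NR2A precipitates containing enough to register. PNGase F lowers α2 from about 150 to 100 kDa, yet has not been shown to recover the missing signal. We will guard against false selectivity in our cultures by changing antibodies, which works under either explanation.

**Primary readout.** Every precipitate will be probed with the α2 N-terminal antibody C5105 (residues 1–15), with the δ1 antibody HPA008621 as confirmation.

**Discordant results.** Eluates will be reloaded to matching, unsaturated N-terminal signals and probed with the internal and δ1 antibodies. If internal signals equalize, we will retain the N-terminal readout. If they remain unequal and δ1 is present, N-terminal and δ1 signals will decide. If δ1 is absent, we will verify the N-terminal band before scoring.

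**Reporting.** Associations will be assigned from N-terminal signal above control IgG, and selectivity will be reported only if that readout shows it.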